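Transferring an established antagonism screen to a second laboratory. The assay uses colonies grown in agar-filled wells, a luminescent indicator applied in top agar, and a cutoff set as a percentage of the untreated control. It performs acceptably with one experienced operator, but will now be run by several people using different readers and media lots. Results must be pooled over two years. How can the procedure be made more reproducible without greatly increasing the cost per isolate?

I would replace the fixed percentage cutoff with one anchored to controls on every plate, and standardise the indicator. Both cost little.

1. Make a large batch of single-use frozen indicator aliquots for both laboratories. Specify growth phase and final density.
2. Fix agar volumes, drying time, colony age and reading time. Try adding the indicator in broth, which is easier to dispense and avoids the glowing rim of survivors that poorly diffusing antibiotics can leave in agar. If you keep top agar, dispense it with a repeating pipette at about 42 to 45 °C, adding cells just before use.
3. Include blanks, a nonproducer, a strong producer and a weak producer on each plate. The weak one reveals drifting sensitivity first.
4. Express log luminescence relative to the plate controls. Nonproducers can also dim the indicator, so try a cutoff of the raw blank mean plus four standard deviations, though this misses weak producers. Check each reader's detection limit, linear range and crosstalk with an indicator dilution series, then lock its settings.
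5. Reserve large media lots and test replacements alongside the old stock.
6. Agree acceptance rules beforehand, such as Z′ of at least 0.5 and the weak producer within its charted range.

Before transfer, have a newcomer follow the written protocol while the expert watches for unwritten steps. Then have everyone test the same blinded panel of about 20 isolates on three days. Use this to choose between broth and agar, set the cutoff and identify the largest source of variation.

Repeat the panel quarterly, and store raw readings with operator, reader, lot and date so that batch effects can be corrected when pooling.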